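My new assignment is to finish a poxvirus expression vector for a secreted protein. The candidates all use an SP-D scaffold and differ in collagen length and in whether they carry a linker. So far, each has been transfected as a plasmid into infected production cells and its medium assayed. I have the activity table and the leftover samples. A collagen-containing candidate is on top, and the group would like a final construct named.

What does this table actually tell me? Each value is roughly the amount secreted multiplied by how well that protein works. The amount can change when the gene moves into the virus, even with the same promoter and cells. Collagen-containing fusions can drop far enough to lose to a collagen-free one. Showing that the leader is better at equal concentration would leave that risk untouched.

So I can only name a shortlist today. I will make recombinants of both the leader and the best collagen-free candidate, probably the one with a flexible linker, leaving its N-terminal peptide and coiled coil intact. The evidence is too thin to assume a reversal for every strain or partner, which is why I need both.

Once the stocks are sequenced and titred, I will run matched infections and find how far each supernatant can be diluted to reach one unsaturated signal, including the leftovers for comparison. A reducing blot for a shared epitope will show yield. Repeatable activity per volume from the viruses decides it, subject to replication matching empty vector.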